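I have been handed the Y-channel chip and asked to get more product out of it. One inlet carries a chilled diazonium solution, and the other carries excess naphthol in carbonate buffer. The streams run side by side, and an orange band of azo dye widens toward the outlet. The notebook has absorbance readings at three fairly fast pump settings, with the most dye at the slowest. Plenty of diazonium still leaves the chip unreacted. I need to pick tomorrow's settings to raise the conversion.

These readings arise because the reagents diffuse across the boundary between the streams and couple where they meet. Slower pumping gives them longer to do both, so each portion of liquid leaves with more dye.

Is there a reason to expect that trend to reverse? It can when diazonium meets iodide to graft a film. That reaction makes aryl radicals along with iodine, which traps them, so a longer stay can leave fewer radicals at the surface. My second syringe, though, holds naphthol. Azo coupling is an electrophilic substitution, with no radical to preserve and no iodine building up. The buffer takes up the acid released.

I will therefore slow the pumps as usual. Mean residence time is channel volume divided by total flow, so halving both flows doubles it. I will try a half and a quarter of the slowest setting, keeping concentrations and temperature fixed. After flushing to steady state, I will quench each sample identically and read its absorbance. Then I will take the fastest setting that gives acceptable conversion.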